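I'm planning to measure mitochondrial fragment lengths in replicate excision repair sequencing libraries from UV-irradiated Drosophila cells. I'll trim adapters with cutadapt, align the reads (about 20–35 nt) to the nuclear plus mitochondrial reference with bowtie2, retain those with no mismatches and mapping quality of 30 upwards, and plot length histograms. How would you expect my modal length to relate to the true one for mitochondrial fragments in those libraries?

Your mode will move only if a step changes read lengths or favours one length enough to reorder the tallest bins. Immunoprecipitation, ligation, PCR and gel purification can all select among fragments, but they have already shaped the libraries, so they matter only if you extrapolate back to the cells.

Cutadapt can remove genuine terminal bases that happen to resemble the adapter. With inserts this short and ordinary reads of 50 cycles or more, though, it should find a substantial stretch of real adapter and cut at the right boundary. Any random bases in the adapters would need removing too, as they would add to the apparent length or fail your match filter.

The mapping filters also select by length. Drosophila mitochondrial DNA is very AT-rich, so shorter reads are more often ambiguous, particularly in the repetitive control region or where nuclear copies exist. Most of the coding portion remains distinguishable at these lengths, however, and retention should change gradually. Requiring no mismatches leans slightly the other way: at a rough error rate of 0.2% per base, you keep 96% of 20-mers and 93% of 35-mers. Neither effect is likely to displace a distinct peak.

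I would expect your modal length to match the true library mode, or fall within about a nucleotide if neighbouring bins are nearly tied, with some thinning of the short tail. Use end-to-end alignment to avoid soft clipping, and overlay the mitochondrial histograms before and after the quality filter to confirm that the peak stays put.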